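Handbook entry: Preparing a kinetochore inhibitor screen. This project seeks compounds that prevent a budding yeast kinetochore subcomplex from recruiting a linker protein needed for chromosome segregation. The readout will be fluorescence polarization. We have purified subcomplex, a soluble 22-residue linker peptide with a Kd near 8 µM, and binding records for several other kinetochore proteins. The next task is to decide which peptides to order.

1. Search those records for partners sharing the linker's site, because any of them could report its occupancy.
2. Label the tightest binder likely to stay soluble, then check its solubility and Kd. Weak tracers remain mostly free, and compensating with protein makes inhibitors look weaker.
3. Keep the linker peptide unlabeled, because a dye could make it insoluble.
4. With half the tracer bound, titrate in the linker peptide. A sigmoidal fall toward free-tracer polarization confirms competition and supplies the positive control.
5. If no competing partner exists, try labeling the linker directly.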